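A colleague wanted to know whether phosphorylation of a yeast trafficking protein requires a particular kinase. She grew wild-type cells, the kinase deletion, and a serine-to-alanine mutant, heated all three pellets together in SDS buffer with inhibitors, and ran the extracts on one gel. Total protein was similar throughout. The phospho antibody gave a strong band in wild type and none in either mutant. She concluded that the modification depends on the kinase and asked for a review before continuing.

A phospho blot shows only the signal that survives sample preparation, and at some sites heating cells in SDS can eliminate that signal while total protein remains detectable. This matters when all the cellular lanes are blank and the only positive is a purified protein that bypassed extraction. In that situation, the same culture should be compared after hot extraction and unheated glass-bead lysis.

Here, the wild-type cells went through the same buffer and heating and gave a strong band. This epitope therefore survives her procedure. The alanine mutant supports the antibody's specificity, and the similar total signals show that the deletion has not simply lost the substrate. Her reading is sound, and she has no need to compare extractions.

She can finish the work in the ordinary way.

1. Repeat the experiment with independent cultures harvested at matched densities, since growth state can affect phosphorylation.
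2. Keep the hot SDS procedure, which rapidly inactivates phosphatases, and include wild type in every batch.
3. Add a deletion strain carrying the restored kinase gene, together with an empty-vector control. Return of the band would tie the loss to that gene.
4. Load equal protein on one gel, probe with both antibodies, and record exposures within the linear range.
5. Subtract background, divide each phospho signal by its total signal, and express the ratios relative to wild type. These values compare strains and do not give the fraction of molecules modified.
6. Report the deletion signal as below detection, since a small residual amount could go unseen.

Her wording is appropriately limited to dependence on the kinase under these growth conditions. Showing that it acts directly would take further evidence, such as an assay with purified proteins. She should proceed with her current protocol.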